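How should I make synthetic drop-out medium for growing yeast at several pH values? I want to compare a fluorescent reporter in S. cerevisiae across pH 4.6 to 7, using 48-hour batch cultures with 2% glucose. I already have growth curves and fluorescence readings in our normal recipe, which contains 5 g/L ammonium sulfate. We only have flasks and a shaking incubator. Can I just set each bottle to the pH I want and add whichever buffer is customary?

Most people keep the ammonium and add plenty of buffer, but near neutrality that harms growth. Ammonium consumption drives unbuffered medium down to roughly pH 3.4. Concentrated citrate-phosphate resists this, yet at pH 7 even about 35 mM produces a long lag. Tris at 100 mM slows cells and still fails to hold the pH. Swapping all the ammonium for urea can also slow growth markedly, and it sends pH upward.

The key is to feed both nitrogen sources. Their effects mostly cancel, growth stays normal, and a little buffer handles the remainder.

1. Per liter, dissolve **2.5 g ammonium sulfate and 2.5 g urea**, 1.7 g yeast nitrogen base without amino acids or ammonium sulfate, 20 g glucose and your drop-out mix.
2. Before making up to volume, add these amounts of 1 M stocks per liter. Warm the phosphate stock if it has crystallized.

| pH | Na₂HPO₄ (mL) | Citric acid (mL) |
|---|---|---|
| 4.6 | 9.4 | 5.3 |
| 5.6 | 11.6 | 4.2 |
| 6.5 (interpolated) | 14.2 | 2.9 |
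| 7.0 | 16.5 | 1.8 |

3. Measure the finished medium's pH and correct it with either stock.
4. Filter-sterilize it, as urea decomposes on heating.
5. Run a pilot in your own flasks beside your normal unbuffered recipe, comparing lag, growth rate and final density. Read supernatant pH at inoculation, halfway and harvest. Expect to lose a few tenths of a unit, or up to half a unit near pH 7.
6. If lag increases, cut the buffer. If neutral cultures drop too far, try a slightly higher starting pH or a larger urea share, though neither fix is tested. Recheck whenever you change stocks.

Cultures at pH 4.6–5.6 tolerate five times this buffer, but keep it dilute throughout your series so that conditions stay comparable. The recipe has support from very few strains, and is untested at higher sugar or in sealed deep wells, so don't skip the pilot.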